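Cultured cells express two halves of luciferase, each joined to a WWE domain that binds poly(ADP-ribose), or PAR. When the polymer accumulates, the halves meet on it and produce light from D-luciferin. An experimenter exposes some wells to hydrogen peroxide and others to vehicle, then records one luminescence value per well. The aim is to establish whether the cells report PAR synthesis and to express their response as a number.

Start with what makes a well glow. As a rough model, write L(d) = N × C(d) × A(d), where d is the dose, N reflects cell number and expression, C is the fraction of reporter assembled, and A is the light yield of assembled enzyme. Only C carries the PAR binding we want to measure.

Dividing by vehicle wells of the same line cancels N, provided cell numbers match:

F = mean L(d) / mean L(0) = [C(d)/C(0)] × [A(d)/A(0)].

Thus F follows PAR only while A holds steady. With a 30-minute exposure, expect light to increase from about 12.5 to 50 µM peroxide and to be suppressed beyond that, although PAR remains. Oxidative interference with the readout is the suspected, unproven cause. At the several hundred micromolar customary for blots, the second factor can cancel the first, and a good sensor appears dead.

Two requirements follow. The dose must be low enough to preserve A, and A needs its own indicator. A matched reporter with the nonbinding R163A mutation in the WWE domain of its N-terminal fragment provides one, because its background light does not follow PAR.

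1. Plate both lines a day early at 5,000–20,000 cells per well in 96-well plates, with about eight replicates. T2A-linked fragments keep expression balanced.
2. Apply vehicle or twofold peroxide steps from about 3 to 200 µM for 30 minutes. If limited to one dose, take 50 µM, or 25 µM for extra margin.
3. Change to medium containing 150 µg/mL D-luciferin and read four minutes later.
4. Compute F for both lines at every dose. A rising sensor with a flat mutant implicates PAR, whereas a shared fall implicates the readout.
5. Select a dose on the ascending limb, and verify that PARP inhibition lowers the signal and PARG inhibition raises it.

The turning point is known from only one cell line, so locate it again whenever cells, density, medium, timing or luciferase change.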